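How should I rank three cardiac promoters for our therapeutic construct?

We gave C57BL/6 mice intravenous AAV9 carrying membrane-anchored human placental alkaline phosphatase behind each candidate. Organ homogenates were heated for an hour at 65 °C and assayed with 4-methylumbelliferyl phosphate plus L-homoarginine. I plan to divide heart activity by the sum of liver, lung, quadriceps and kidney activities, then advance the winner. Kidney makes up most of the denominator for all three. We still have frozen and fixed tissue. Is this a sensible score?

Hold off on the ranking, because most of your denominator is probably not reporter. Mouse kidney can keep a great deal of its own phosphatase activity through both heating and L-homoarginine. Dividing every heart value by roughly the same large background ranks your promoters by strength, so a strong, leaky one could beat a weaker, cleaner one.

Build the score this way instead.

1. Assay all five organs from several vehicle-injected mice alongside your treated samples. Neither a buffer blank nor another organ can stand in for control kidneys. The evidence for this background comes from small groups of male C57BL/6 mice, and its size is not established, so you need your own measurement.

2. Convert slopes to enzyme amounts with placental phosphatase standards and divide by protein content.

3. For each organ and promoter, calculate net activity = treated mean − vehicle mean, with a confidence interval. A wide kidney interval means that weak expression could be hidden.

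4. Stain your fixed tissue histochemically, both whole and sectioned, including vehicle tissue and a known positive.

5. If treated and vehicle kidneys are similarly high and staining is negative, leave kidney out of the score and state why. Count renal expression against a candidate only if it exceeds vehicle and staining or reporter mRNA agrees. If you cannot get these controls, rank on the other organs and label kidney unresolved.

6. Run vector genome qPCR on silent organs, particularly liver. A promoter earns credit for silence only where the vector arrived.

Now calculate your ratios from net activities, using the same organs for every candidate. If a denominator is indistinguishable from zero, compare the organ values directly, since the ratio will be unstable. Keep any off-target signal from organs whose vehicle controls are low. Your winner is established only for this capsid, route and dose.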